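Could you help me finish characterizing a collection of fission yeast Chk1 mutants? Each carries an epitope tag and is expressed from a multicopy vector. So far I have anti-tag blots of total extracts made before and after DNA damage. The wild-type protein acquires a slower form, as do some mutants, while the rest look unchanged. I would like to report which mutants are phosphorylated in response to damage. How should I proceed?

Count every clear induced shift as positive, and take every unchanged mutant through immunoprecipitation and a phospho-S345 blot before classifying it. Multicopy expression already lowers the proportion of Chk1 that shifts, so a partly impaired mutant can fall out of sight while wild type remains visible beside it.

Begin with paired untreated and irradiated cultures of those mutants, wild type, empty vector and S345A, which cannot be phosphorylated at that site. Deliver 100 J/m² of UV to cells on filters, put them back in medium, and harvest when wild-type phosphorylation is strong.

Break the cells by bead-beating in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, supplemented with orthovanadate and protease inhibitors. Clarify at low speed.

For enrichment, use 10 mg of protein, far more than a gel lane holds. Rotate it with mouse anti-tag antibody in 500 µL at 4°C for one hour, choosing the antibody dose by checking that Chk1 is depleted. Continue for another hour with 50 µL of protein A beads. After three washes in lysis buffer, boil the beads for five minutes in 120 µL of 2× Laemmli buffer.

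Separate two 55 µL aliquots on 8% gels. One blot gets antibody against S345-phosphorylated fission yeast Chk1, and the other gets rabbit anti-tag to show recovery.

A reproducible, damage-induced phospho-band of any strength is positive. Its absence means "no detectable S345 phosphorylation" only when recovery is comparable to wild type, wild type responds and the negative controls are blank. Otherwise, leave the call open. This antibody does not address other residues.

Finally, compare your calls with UV survival or checkpoint delay. Weak phosphorylation can accompany normal survival, so a functional negative raises doubts about detection, although function cannot substitute for the blot. This check matters because the evidence is limited and the assay's false-negative rate is unknown.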